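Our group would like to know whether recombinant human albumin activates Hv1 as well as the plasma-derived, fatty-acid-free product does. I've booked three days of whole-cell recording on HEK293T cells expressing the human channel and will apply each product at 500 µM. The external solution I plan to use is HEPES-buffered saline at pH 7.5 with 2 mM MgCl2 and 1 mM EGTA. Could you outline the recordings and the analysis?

An albumin response is the distance between two activation curves, so anything that moves the starting curve affects your answer. Your external EGTA, a metal chelator, does this. In HEK293T cells it displaces human Hv1 activation by approximately −40 mV and masks albumin's comparable shift. Your products could look equally ineffective even if they differ greatly.

First, and most importantly, replace the external solution with 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. Add no EDTA either, since it displaces the curve as much in this cell line. Dissolve each albumin in this bath and readjust the pH.

Second, make the internal solution from 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5.

Third, clamp each cell at −60 mV and deliver a 1.5 s pulse every 10 s, increasing to +60 mV. Collect a stable baseline family, perfuse one product, and repeat once the current settles. Alternate products between cells each day.

Fourth, measure the reversal potential, Vrev, and convert currents using G = I/(V − Vrev). Fit G = Gmax/[1 + exp((V½ − V)/k)], where V½ is the half-activation voltage and k is the slope factor. Subtract each cell's baseline V½ from its value in albumin.

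Fifth, treat the plasma-derived product as your positive control, expecting around −40 mV. If it fails, examine the stocks and solutions before continuing. If only the recombinant product fails, record it as inactive in this bath.

Sixth, remember that simple metal removal could also produce a shift here. To address that, repeat with H140A, a channel mutant that binds zinc poorly and still responds to albumin. A full-sized response argues against zinc removal.

Finally, compare the two mean shifts, with a confidence interval for their difference, and choose your product from those chelator-free measurements.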